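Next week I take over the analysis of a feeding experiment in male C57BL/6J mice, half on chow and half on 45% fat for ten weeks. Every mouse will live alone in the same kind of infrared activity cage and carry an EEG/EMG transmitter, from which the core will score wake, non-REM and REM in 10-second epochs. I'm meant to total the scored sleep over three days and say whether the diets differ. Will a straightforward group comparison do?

Obese mice in beam cages make me ask where the sleep labels come from. The trouble arises when sleep is inferred from pauses in beam breaks, because that scoring fails to recover the extra sleep of diet-induced obese mice. My labels will come from EEG/EMG. It tells a sleeping mouse from a motionless, waking one regardless of body size or how much the animal walks, and the chow controls share the same housing. I can take the sleep totals at face value.

So the job is the ordinary one. For each mouse, I'll count the non-REM and REM epochs, divide by 360 to get hours, and divide by three to get hours per day. I'll do the same separately for the light and dark phases. That gives me one value per animal for each outcome. The beam counts go in their usual locomotor activity panel.

I'll compare daily sleep between diets with Welch's t-test and report the difference and its 95% confidence interval as the sleep result for this experiment.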